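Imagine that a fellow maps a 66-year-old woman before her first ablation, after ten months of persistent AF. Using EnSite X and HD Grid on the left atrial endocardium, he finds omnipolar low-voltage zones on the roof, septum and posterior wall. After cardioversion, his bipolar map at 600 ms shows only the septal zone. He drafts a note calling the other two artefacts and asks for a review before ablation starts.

The roof and posterior zones have been checked at just one slow rate. About nine times in ten, zones like these re-emerge at 250 ms, so his note is premature.

He should now repeat the bipolar map at 250 ms from the same pacing site, with the same catheter and settings, keeping beats with 1:1 capture. The septal zone is fixed. Each of the others is functional if it drops below 0.5 mV, and unconfirmed if it stays normal. His note should list any functional zone separately as rate-dependent, without calling it fibrosis.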